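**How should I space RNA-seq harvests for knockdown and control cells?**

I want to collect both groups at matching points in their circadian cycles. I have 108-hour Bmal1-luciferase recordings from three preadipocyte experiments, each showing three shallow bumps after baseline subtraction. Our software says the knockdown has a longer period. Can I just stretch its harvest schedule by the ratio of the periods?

**Best answer:** Three shallow bumps is what catches my eye. That gives you only two intervals, so a last peak displaced by two hours adds a full hour to the apparent period. Other landmarks may move the opposite way, even significantly, and your stretched schedule could then increase the mismatch.

Establish the direction before booking any sequencing. Take hours 24 to 96 of every detrended, smoothed trace and fit a damped cosine. Then get four more periods from the average peak-to-peak, trough-to-trough, rising-to-rising, and falling-to-falling times, measuring the last two where the trace crosses its mean. Run five separate knockdown-versus-control tests, each with 10,000 label permutations within experiments, at a threshold of 0.01.

If everything points toward lengthening, stretch the schedule and allow for the range of estimates. If only one method finds it, treat it as provisional. If significant differences conflict, you have no established ratio, and averaging won't supply one. In that case, sample both groups on the same grid across a full cycle.

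Such reversals are only sparsely documented, but a Per2 reporter would give you an independent check.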